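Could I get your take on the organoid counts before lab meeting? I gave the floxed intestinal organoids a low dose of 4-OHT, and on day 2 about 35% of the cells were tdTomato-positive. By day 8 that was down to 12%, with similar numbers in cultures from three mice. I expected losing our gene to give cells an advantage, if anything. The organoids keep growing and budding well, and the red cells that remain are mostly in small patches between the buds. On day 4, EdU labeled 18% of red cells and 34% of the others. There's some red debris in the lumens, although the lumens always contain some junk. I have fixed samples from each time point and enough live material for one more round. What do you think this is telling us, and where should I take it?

My best bet is that the knockout cells are being outcompeted by their wild-type neighbors. They are reproducibly at a disadvantage, but you haven't yet shown whether that depends on the neighbors or whether they would grow poorly anyway. Halved EdU labeling could explain the decline through dilution alone, since the other cells need only about two extra doublings in six days. The red debris is not yet evidence of killing.

The main alternative is that the gene is needed to maintain stem cells. The regions between buds are villus-like, so mutants may be leaving the niche, differentiating and being shed normally. That would also lower EdU, so rescore it within buds only. Check the day 2 samples too, because if recombination mostly hit differentiated cells, the label would wash out regardless of genotype.

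I'd use the live round to vary the mutant fraction. Titrate 4-OHT to give roughly 10%, 35% and near-complete recombination (try 0.5 to 1 µM overnight for the top dose). Include vehicle and, if available, Cre-reporter organoids without the floxed allele to control for labeling bias and Cre or 4-OHT toxicity. Measure red fraction, absolute cell numbers and EdU on days 2, 4 and 8, then passage to test regrowth. Use the control organoids as the EdU baseline for both red and non-red cells, since part of the gap could be neighbors dividing faster. If nearly pure mutant organoids thrive while mutants in mosaics disappear, that is competition. If they also stall or lose buds, the defect is intrinsic. Keep the medium unchanged, since added Wnt or CHIR could mask a niche defect, and sort red and non-red cells early and late to check deletion, because the surviving red cells may be escapers.

Meanwhile, stain the fixed samples for cleaved caspase-3, OLFM4, KRT20 and lysozyme. Death concentrated at clone borders would support active elimination, while loss of OLFM4 with gain of KRT20 would favor differentiation. Lysozyme will reveal any survivors that are simply long-lived Paneth cells.

At lab meeting, I'd present it as a reproducible disadvantage in mosaics, with competition as the hypothesis you're testing next.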